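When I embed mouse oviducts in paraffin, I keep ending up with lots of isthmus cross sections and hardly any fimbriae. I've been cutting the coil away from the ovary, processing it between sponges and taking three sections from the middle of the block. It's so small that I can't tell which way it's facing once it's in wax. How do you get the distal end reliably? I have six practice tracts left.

Leave the ovary attached. The fimbriae sit inside the bursa, right against the ovary, so cutting the coil away probably tears them off or leaves them behind. Take the ovary, intact bursa, oviduct and 2 to 3 mm of uterine horn as one piece, handling it only by the uterus or fat.

The other big problem is sampling. The infundibulum occupies only a few hundred microns, so three central sections will usually miss it even when it's there. Cut serial 5 micron ribbons from the first appearance of tissue, stain every tenth section, and keep those in between. Look for heavily ciliated, fingerlike folds with almost no muscle projecting into the bursal space, then use the neighboring sections. Checking unstained slides with the condenser lowered will tell you when you're close.

Sponges can also flatten or snag the fimbriae, so fix overnight in formalin and process in folded lens paper or a fine mesh cassette. Before processing, put a dot of tissue ink on the bursa where the oviduct enters it, using a dissecting scope. A little eosin in the processing alcohol makes everything easier to see in wax. Embed with the ovary and coil side by side on the mold floor, and trim very gently.

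I'd spend one practice tract on your usual cut, then inspect both pieces in PBS under the scope. If the fringed end is damaged or still with the ovary, dissection is the culprit, and if it's intact on the coil, sampling is the likely cause. Process three tracts whole, sectioning one completely to learn the depth, and hold two back.

If you still can't get a good view, open the bursa on those last two, tease the infundibulum free, and cut it off with some ampulla as a handle. Fix it, lay it on its side in warm 2% agarose under the scope, and trim the set gel asymmetrically so you can recognize its orientation at embedding.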